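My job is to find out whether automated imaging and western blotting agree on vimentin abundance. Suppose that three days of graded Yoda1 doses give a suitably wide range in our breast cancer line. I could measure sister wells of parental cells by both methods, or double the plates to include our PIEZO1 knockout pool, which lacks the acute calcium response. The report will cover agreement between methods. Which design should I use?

Days of agonist treatment always raise a question of attribution, because a drug may acquire effects that a short target assay misses. Knocking out PIEZO1 often removes Yoda1's slow effects, yet some vimentin induction can remain. With reports conflicting, anyone claiming channel dependence should test that endpoint in their own cells.

But does my answer depend on the route? Both methods measure the same protein in identically treated wells. Even if much of the increase bypasses PIEZO1, the vimentin is still there to be measured, and the methods will either agree or disagree about it.

I'll use parental cells alone, run vehicle and the dose series in independent repeats, and compare the paired measurements across the range.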